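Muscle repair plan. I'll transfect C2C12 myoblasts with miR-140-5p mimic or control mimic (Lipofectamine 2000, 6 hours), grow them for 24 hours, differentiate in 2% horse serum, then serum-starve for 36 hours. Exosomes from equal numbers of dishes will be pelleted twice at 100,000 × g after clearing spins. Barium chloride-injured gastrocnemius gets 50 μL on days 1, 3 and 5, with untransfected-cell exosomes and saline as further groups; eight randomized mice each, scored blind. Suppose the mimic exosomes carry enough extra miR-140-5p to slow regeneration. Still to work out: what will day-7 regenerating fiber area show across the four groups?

The obvious expectation is that muscles given mimic exosomes will have smaller regenerating, centrally nucleated fibers on day 7 than muscles given either control preparation. Fibers are still growing quickly then, so a delay should be visible in cross-sectional area.

What could undo this is dose. I am matching dishes, and Lipofectamine might alter the number or size of vesicles the cells release. To explain the key difference, though, it would have to act differently in the mimic and control-mimic dishes, and both get the same reagent for the same six hours. That exposure also ends days before collection, with several medium changes in between. Any lasting effect of the lipid would be shared by both transfected groups and would appear as a gap between control-mimic and untransfected exosomes, which I am already measuring.

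The control-mimic and untransfected groups should therefore be similar. They may match saline or exceed it if ordinary myotube exosomes help repair. Whether the mimic group also falls below saline depends on the size of that benefit, so the comparison that tests the microRNA is mimic against control mimic, using each mouse as one replicate.

The straightforward expectation holds: day-7 fiber area will be lower with miR-140-5p exosomes than with either of the other exosome preparations.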